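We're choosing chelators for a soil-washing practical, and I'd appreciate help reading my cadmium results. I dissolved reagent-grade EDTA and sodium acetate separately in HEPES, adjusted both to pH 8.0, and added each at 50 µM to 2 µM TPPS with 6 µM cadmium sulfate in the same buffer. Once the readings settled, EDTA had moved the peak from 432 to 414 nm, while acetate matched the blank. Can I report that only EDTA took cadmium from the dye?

Yes, that reading is sound. A missing 414 nm peak becomes misleading when a sample contains protein, which can bind the released dye and shift its band toward that of the cadmium complex. Such samples call for 0.1% SDS. Yours are pure small molecules in buffer, so there is no protein to conceal the dye and no reason to add detergent.

Carry on with the usual comparison. Scan replicate mixtures from 400 to 450 nm, keeping the pH, added volume and waiting time the same. Include a blank that receives buffer in place of chelator, along with cadmium-free TPPS to show what full release looks like. Score an increase at 414 nm paired with a decrease at 432 nm as cadmium removal.

Report that EDTA removed cadmium from TPPS and that acetate did not do so detectably at 50 µM and pH 8.0. Keep those conditions in the sentence, since a weak ligand can bind some cadmium without outcompeting the dye. The comparison is qualitative and does not supply binding constants.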